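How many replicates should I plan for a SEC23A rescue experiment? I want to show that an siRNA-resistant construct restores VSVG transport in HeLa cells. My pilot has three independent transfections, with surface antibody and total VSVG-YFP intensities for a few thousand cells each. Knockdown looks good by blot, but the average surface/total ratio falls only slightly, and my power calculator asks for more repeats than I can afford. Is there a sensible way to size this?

Recalculate the effect you are trying to rescue first. Your average is dominated by modest expressers, in which SEC23B probably handles most of the cargo. Inhibition might be about a tenth there and nearer a third in heavily loaded cells. Those sizes rest on thin evidence, so plan from your own pilot.

Restore any healthy bright cells you filtered out, provided the detector was not saturated, and keep YFP-positive cells with no surface stain. Within each replicate, call the top fifth of control YFP intensities high, split the remainder into low and medium, and apply those boundaries to the knockdown. Using background-corrected surface/total ratios, calculate R = knockdown median / control median for each class.

Base your power calculation on log R in the high class and its standard deviation across replicates, allowing for incomplete rescue and for the roughness of a three-replicate estimate. Prespecify rescue versus knockdown in high expressers as the main test, report the other classes too, and collect at least 50 to 100 cells per class, condition and replicate.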